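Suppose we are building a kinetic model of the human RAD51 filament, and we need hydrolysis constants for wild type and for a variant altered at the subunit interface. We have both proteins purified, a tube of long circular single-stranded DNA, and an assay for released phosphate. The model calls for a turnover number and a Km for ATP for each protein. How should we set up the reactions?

Your enzymology training tells you to flood the reaction with DNA. But wild-type human RAD51 speeds up, peaks and then slows as you add it. This happens with 2 μM protein on long circular ssDNA in 1 mM magnesium. There is a variant whose turnover is little more than half that of wild type at 3 nucleotides per protomer, yet looks almost normal in excess DNA. Your model could inherit that false equality.

So take 2 μM protein and 6 μM DNA nucleotides, vary ATP, and fit v = Vmax[ATP]/(Km + [ATP]). Divide Vmax by the protein concentration to get turnover.

Now, suppose you also titrate DNA and both proteins peak together. May you give them the same binding constant? No, because with this much protein the peak may simply mark where there is enough DNA to go around. You need a separate measurement, such as a gel shift.

Our model will therefore take its hydrolysis constants from reactions at 3 nucleotides per protomer, and its affinities from a binding experiment.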